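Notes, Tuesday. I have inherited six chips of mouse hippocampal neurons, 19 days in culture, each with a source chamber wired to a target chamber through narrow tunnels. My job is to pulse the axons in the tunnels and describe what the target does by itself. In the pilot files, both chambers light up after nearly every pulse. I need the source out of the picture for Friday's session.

Most people would reach for TTX in the source well, and that was my first thought too. But what has to keep working? I am stimulating the source cells' own axons, just beside that well, and they need sodium channels. I could calculate an opposing flow, but would it hold in tunnels stuffed with axons? I could lose around 90% of my evoked responses while the target's spontaneous firing looked perfectly healthy.

All I really need is to stop backward spikes from recruiting a burst. That recruitment runs through glutamate synapses, so I will put 50 µM CPP plus 50 µM CNQX in the source. If a little creeps into the tunnels, the axons will still conduct.

On Friday I will record a baseline, run a sham exchange, and then dose, keeping the target fluid 2 mm higher and discarding 20 minutes after each handling. I will count spikes 10–300 ms after each pulse on both sides. This has little testing across chip designs, so I must see the source response vanish and the target response survive. If the target fades, I will look for antagonist leakage.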